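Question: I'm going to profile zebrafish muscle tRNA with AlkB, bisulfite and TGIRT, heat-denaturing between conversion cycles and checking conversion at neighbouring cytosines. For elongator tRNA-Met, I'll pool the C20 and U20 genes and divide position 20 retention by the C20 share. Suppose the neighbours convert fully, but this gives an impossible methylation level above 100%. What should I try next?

Best answer: Most people would suggest harsher bisulfite treatment, but fully converted neighbours argue against a conversion problem. Look instead at the calculation, which awards a whole pool's signal to one part of it.

Whenever the remainder also produces signal, the numerator includes counts from molecules that the denominator leaves out. The estimate runs high, and the smaller the credited part, the worse it gets.

Your remainder is the U20 transcripts. Their uridine is probably modified to acp3U, which persists through AlkB and often comes out as C after TGIRT. If they made up 80% of the pool and 30% were misread, you'd get 24% retention and a "corrected" 120%, all without m5C. Capping that at 100% would label the site fully methylated.

Drop the division, since U20 members can be the source of the retained C. Next, sequence untreated and AlkB-only aliquots. Identify members from differences elsewhere in the read, and use the AlkB-only data to measure the C20 share, f, and the U-to-C rate, e. Compare bisulfite retention with (1−f)·e. If it isn't clearly higher, and independently assigned C20 reads don't retain C, exclude the site and report likely misincorporation at a modified uridine. Naming acp3U with confidence would take an independent method such as mass spectrometry.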